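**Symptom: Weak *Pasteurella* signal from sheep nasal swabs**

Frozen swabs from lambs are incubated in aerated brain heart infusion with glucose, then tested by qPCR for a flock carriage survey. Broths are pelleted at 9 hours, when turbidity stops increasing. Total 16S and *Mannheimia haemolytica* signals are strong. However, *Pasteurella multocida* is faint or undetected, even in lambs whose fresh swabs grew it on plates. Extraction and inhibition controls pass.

**Likely cause:** The harvest may be too early. Turbidity and 16S follow the dominant bacteria, so a scarcer species can still be multiplying when both are flat.

**Remedy:** Time the harvest from the targets themselves.

1. Incubate known-positive and known-negative swabs individually. Pellet 1 mL at the start and every two hours from 8 to at least 16.
2. Run each species' qPCR with equal DNA input, which measures its share of total DNA.
3. Plot each species separately by original culture result. Combining all lambs lets numerous negatives hide a rise in a few carriers.
4. Adopt the time when the targets are jointly highest in positives, and check that negatives remain distinguishable.

**Limits:** With cattle swabs, *P. multocida* and *Histophilus somni* can peak near 14 hours, well after *M. haemolytica*. That timing is thinly supported and needs checking in sheep. If *H. somni* also matters, include its assay, because its CO₂ and supplement requirements in pure culture do not rule out growth in swab broth. If a target never rises, test unenriched material or another medium.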